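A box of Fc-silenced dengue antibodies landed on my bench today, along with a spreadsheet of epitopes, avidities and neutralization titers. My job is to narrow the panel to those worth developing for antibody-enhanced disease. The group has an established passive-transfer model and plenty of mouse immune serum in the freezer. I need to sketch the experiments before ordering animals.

The routine would be to take the best neutralizers and keep whichever rescue mice given mouse serum, but both filters could lose good candidates. Neutralization and avidity compare poorly across epitopes. Mouse serum also presents different competing antibodies from human serum, and can defeat a treatment that would otherwise protect.

So my first order is for human convalescent sera, from at least two primary infections with serotypes different from our challenge. I'll find each serum's enhancement peak on K562 cells. At that dilution, I'll incubate virus with serum and then candidate, for 30–45 minutes each, add cells, and read at 48 hours. If 1,000 ng/mL cuts infection to under half the serum-only value, I'll call it promising, though that threshold is tentative.

Cuts will wait for survival results with those same sera, using piloted doses and nonbinding, protective and nonimmune-serum controls. Mouse serum can break ties. Support for all this is modest, and human serum might just be gentler, so I'll check agreement between culture and survival donor by donor.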